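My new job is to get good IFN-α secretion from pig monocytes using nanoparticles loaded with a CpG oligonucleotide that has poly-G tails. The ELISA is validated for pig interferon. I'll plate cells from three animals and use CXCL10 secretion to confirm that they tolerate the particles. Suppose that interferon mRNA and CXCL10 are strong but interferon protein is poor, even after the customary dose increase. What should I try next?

Poor antibody recognition would be most people's guess, but this kit is validated for the species.

What bothers me is judging tolerance by a single output. A cell can abandon most protein production and still translate a favoured few messages, so one abundant product may conceal the loss of the rest.

That happens in human monocytes lipofected with similar G-rich DNA, where CXCL10 persists and interferon is silenced. Pig cells and nanoparticles might behave differently. If they don't, I would call the particles harmless and keep adding more of whatever is stopping production.

I won't accept CXCL10 as proof of working ribosomes. With message present and protein missing, I'll measure translation before changing the dose again. I need untreated cells, the current particles, and particles carrying an equal mass of DNA with thymine tails. At about six hours, I'll give 1 µg/ml puromycin for ten minutes, blot against total protein, and check viability. Shutdown should weaken the puromycin signal. At about eight hours, I'll fractionate polysomes and assay both mRNAs, to see whether interferon leaves the heavy fractions while CXCL10 stays or gains.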